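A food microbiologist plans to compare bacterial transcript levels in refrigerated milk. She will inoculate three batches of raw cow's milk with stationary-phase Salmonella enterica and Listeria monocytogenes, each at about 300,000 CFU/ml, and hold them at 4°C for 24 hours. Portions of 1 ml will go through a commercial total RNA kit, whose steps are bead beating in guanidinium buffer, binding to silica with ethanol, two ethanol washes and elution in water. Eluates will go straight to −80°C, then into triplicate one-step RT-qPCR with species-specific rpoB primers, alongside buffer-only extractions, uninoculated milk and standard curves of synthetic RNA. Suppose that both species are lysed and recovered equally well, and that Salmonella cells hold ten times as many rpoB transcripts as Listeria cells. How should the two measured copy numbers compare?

Salmonella will probably read higher, but by less than tenfold, and the two numbers could be fairly close. As planned, the assay measures rpoB RNA plus rpoB DNA.

Bead beating releases chromosomes along with transcripts, and both bind to silica in guanidinium and ethanol. The washes do not separate them, and there is no DNase step. Primers that amplify rpoB cDNA will also amplify the gene, which has no introns to distinguish it.

Would there be enough DNA to matter? For ribosomal RNA, with thousands of copies per cell, it would be negligible. However, stationary-phase cells held at 4°C are likely to contain little rpoB mRNA, roughly a few copies per cell or fewer, while each carries at least one copy of the gene. The two templates are therefore likely to be of comparable abundance. Because the inocula are equal and neither species will multiply much in a day at this temperature, DNA adds a broadly similar amount to both measurements and pulls their ratio towards one.

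As a rough illustration, suppose that DNA contributes one copy's worth of signal per cell. If Listeria has one transcript and Salmonella ten, the readings are 2 and 11, a ratio of 5.5. If they average 0.1 and 1 transcript, the readings are 1.1 and 2, a ratio of about 1.8. The actual value depends on transcript abundance and DNA recovery.

Her controls would not reveal this. Buffer blanks and uninoculated milk lack the added bacteria's DNA, and synthetic RNA standards only calibrate the signal. She should treat the extracts with DNase and run each without reverse transcriptase as well. Once those reactions are negative, or at least about five cycles later than their partners, the measured ratio should approach ten.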